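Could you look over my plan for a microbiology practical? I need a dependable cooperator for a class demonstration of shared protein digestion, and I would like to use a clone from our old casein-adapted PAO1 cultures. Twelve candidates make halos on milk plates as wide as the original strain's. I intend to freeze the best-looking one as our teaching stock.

Screen all twelve further, because rpoS mutants make normal halos while freeloading on others' secreted aminopeptidase. They can form up to a quarter of such cultures.

Streak each on ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate, the sole nitrogen source, alongside wild-type and rpoS controls. Reject any showing weak or no growth after 24 hours at 37°C.

This lightly tested shortcut can pass partial mutants. Before freezing your favorite, confirm that its rpoS sequence is intact and that it thrives alone on casein.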